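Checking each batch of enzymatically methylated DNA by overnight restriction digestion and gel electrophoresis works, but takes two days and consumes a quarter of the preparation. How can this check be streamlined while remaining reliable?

Switch to a one-hour digest on a fixed 100 to 200 ng of DNA. With about 10 units of a suitable enzyme, unmethylated sites are cut well within that time, and the whole check fits into a morning.

For CpG methylation, set up four 20 µl reactions: methylated DNA without enzyme, with HpaII and with MspI, plus unmethylated DNA with HpaII. Incubate at 37°C, then run a 30 to 40 minute agarose gel with a sensitive stain. SYBR Gold lets you drop to about 50 ng per lane. For other methyltransferases, choose a restriction enzyme blocked by that modification.

Pass the batch if its HpaII lane matches the undigested lane and both other digests are complete. MspI cuts the same site regardless of CpG methylation, so it shows that apparent protection isn't caused by inhibitors. Before switching, compare the short and overnight methods once, including a sample spiked with 5% unmethylated DNA to confirm that you can see a near miss. Linearizing plasmids makes partial cutting easier to judge.

If both strands must be methylated, include hemimethylated oligo duplexes in that comparison, and choose an enzyme and time that detect them. Enzymes differ here. Eco72I, for example, can leave hemimethylated DNA only partly cut even overnight, so a shorter digest may miss more of it.

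If DNA is very scarce or you have many batches, digest a few nanograms and run qPCR across one or two HpaII sites against a no-enzyme control. This catches failed batches but cannot reliably distinguish 90% from 100% protection. Reserve bisulfite sequencing for when particular CpGs matter.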